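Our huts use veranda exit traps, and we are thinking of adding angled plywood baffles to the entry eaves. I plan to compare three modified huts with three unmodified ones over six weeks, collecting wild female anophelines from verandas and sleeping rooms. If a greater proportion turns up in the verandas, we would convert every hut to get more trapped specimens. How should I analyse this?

Judge the conversion by the number of females in the veranda per hut-night. Your proportion would also rise if the sleeping rooms merely held fewer, which would bring you no extra specimens.

With double 3D-Screen window traps at one site in Tanzania, baffles are known to be capable of adding around 20 points to the share without detectably adding to the catch. Laboratories disagree in their results, and the effect is not established for verandas or your plywood design, so look for it in your own data.

Operate all six huts together, moving baffles and sleepers on a balanced rotation. Tabulate veranda, room and total counts by species beside the proportion. Fit a count model to each, including hut, sleeper and date, and extract the modified-to-unmodified ratio with its confidence interval. Comparing veranda and room ratios shows which drives the proportion, though not how the baffles act.

If the veranda interval covers both one and a useful gain, report the comparison as unresolved. Convert the huts only when its lower limit exceeds one.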